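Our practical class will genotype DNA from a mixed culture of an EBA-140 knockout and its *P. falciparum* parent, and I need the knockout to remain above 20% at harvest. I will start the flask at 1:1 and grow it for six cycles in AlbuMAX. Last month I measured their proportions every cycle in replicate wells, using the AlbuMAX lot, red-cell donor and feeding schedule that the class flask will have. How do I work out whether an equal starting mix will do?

Use last month's measurements. The supplement becomes a concern when a cost measured in AlbuMAX is applied to serum or presented as a general property of the knockout. You are predicting growth under the very conditions you measured, so a serum arm would add nothing.

Regress ln[p/(1−p)] on cycle, with p as the knockout fraction, and take s as minus the slope. The expected fraction at harvest is 1/[1 + exp(6s)]. It exceeds 20% provided s is below about 0.23. If your estimate's upper confidence limit is below that, go ahead at 1:1.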